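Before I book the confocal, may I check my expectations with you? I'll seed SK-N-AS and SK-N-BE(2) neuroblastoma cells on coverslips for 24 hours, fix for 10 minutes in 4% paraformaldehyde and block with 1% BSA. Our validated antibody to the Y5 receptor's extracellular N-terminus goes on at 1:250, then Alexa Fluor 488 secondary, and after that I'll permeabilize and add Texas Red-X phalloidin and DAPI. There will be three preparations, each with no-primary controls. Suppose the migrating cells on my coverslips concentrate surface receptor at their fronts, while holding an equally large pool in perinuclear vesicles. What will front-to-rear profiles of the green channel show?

The profile depends on which receptors the antibodies can reach. The N-terminus faces outward at the cell surface but into the lumen of vesicles, so labelling the perinuclear pool would require antibodies to cross two membranes. Both antibodies are applied before permeabilization, and fixation has already stopped endocytosis.

The fixative is the first possible source of unintended access, since paraformaldehyde can cause blebs and small membrane breaches. To distort the profile, it would have to admit both primary and secondary IgG through both membranes in many cells. Ten minutes of fixation is unlikely to do that, although occasional damaged cells may stain internally. BSA does not permeabilize membranes, so the main precautions are to use methanol-free fixative, keep detergent out of the blocking, antibody and wash buffers, and prevent drying.

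The later detergent could extract some receptor with its bound antibodies. However, the receptor has been fixed, and brief permeabilization would have to strip the front preferentially to erase the polarity, which is unlikely. Opening the vesicles at that stage adds no appreciable green signal because free antibody has been washed away. Texas Red-X and DAPI should also contribute little with sequential acquisition, and the no-primary controls will reveal any bleed-through or fixation autofluorescence.

Finally, folded membrane in leading-edge ruffles can brighten any surface label, potentially by roughly twofold. Here that would add to a real enrichment, so it affects estimates of receptor density without changing the direction of the profile.

The green profiles should therefore peak at the front and fall to a lower surface signal over the cell body and rear, with no substantial perinuclear peak. The vesicular pool, despite holding half the receptor, will be essentially invisible. The staining order suits a measurement of surface polarity, and seeing the internal pool would require a parallel coverslip permeabilized before the primary antibody.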